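**Aerated cultures partly hide some proteins' dependence on DsbA**

In aerated E. coli cultures, OmpA and some other envelope proteins stay substantially oxidized even when the disulfide-forming enzyme DsbA is absent. When oxygen is limited, the same proteins are far less oxidized in a dsbA mutant than in the wild type. A steady-state comparison in shaken flasks therefore understates their dependence on DsbA, even with perfectly matched aeration, and you risk dismissing a real substrate.

Watch for this whenever you delete a disulfide-forming enzyme and judge its role from the oxidation of accumulated protein, as in thiol trapping. The warning sign is an exported protein with paired cysteines that changes only modestly in the aerated mutant. The masking is partial and affects only some proteins, so aerated cultures still reveal other DsbA substrates.

Much of the oxidation that remains without DsbA depends on the oxygen supply during growth. A likely explanation is that air oxidizes these proteins directly, fast enough to mask the missing enzyme. A backup pathway that needs aerobic metabolism is also possible. The remedy works either way.

Grow both wild type and mutant in completely full 15 mL screw-cap tubes, alongside an aerated pair. Trap thiols the same way in all four cultures, and compare mutant with wild type within each oxygen condition. For masked proteins, the full tubes give a larger difference between strains. Harvest directly into ice-cold trichloroacetic acid at a final 10% (w/v), after which lysis and trapping can be done in air.

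The effect is known for DsbA in one strain background growing in minimal medium. With another enzyme, strain, species, medium or growth phase, check before trusting a weak aerobic result. Grow both strains in duplicate under both conditions, and compare your target's oxidation by a thiol-alkylation gel shift. If full tubes widen the difference while the wild type stays oxidized, include them in your experiment.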